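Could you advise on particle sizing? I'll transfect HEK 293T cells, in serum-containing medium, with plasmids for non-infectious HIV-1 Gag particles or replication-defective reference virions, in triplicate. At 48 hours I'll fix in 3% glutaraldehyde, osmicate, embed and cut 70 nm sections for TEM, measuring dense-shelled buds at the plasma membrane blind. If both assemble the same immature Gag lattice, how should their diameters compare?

Their diameters should be about the same, roughly 100 to 140 nm in thin sections, with broadly overlapping distributions.

Bud size is set mainly by the curvature of the Gag lattice beneath the membrane, and Gag alone is enough to build that shell. The lattice tolerates some variation in curvature, so expect a spread of sizes within each sample. Both sets will shrink similarly during processing, and both will include off-centre cuts through the 70 nm sections that read a little small.

The cells do shed their own vesicles, and serum adds more, but to bias your measurements these would have to resemble Gag buds and be comparably common. They lack the thick, curved, electron-dense layer you are selecting for, and 293T cells produce negligible numbers of endogenous retrovirus-like buds compared with the output from transfected Gag. Neither should shift the result.

Measure near-complete buds with a sharply defined shell, use the same outer boundary throughout, and compare the means with each transfection as one replicate.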